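When an uncertain part of a model is held fixed, its error moves into whatever you fit, often without spoiling the agreement.

A stepped polymer film flattens faster when it can slide over its support. Analyse it as though sliding were impossible, and the fit explains the speed with a viscosity severalfold too low, while matching the film's shape well.

Likewise, virologists count the genomes founding infection in a plant cell from how often two fluorescent colours coincide. If one colour is rarer but equal shares are assumed, the shortage of two-colour cells is read as fewer founders.

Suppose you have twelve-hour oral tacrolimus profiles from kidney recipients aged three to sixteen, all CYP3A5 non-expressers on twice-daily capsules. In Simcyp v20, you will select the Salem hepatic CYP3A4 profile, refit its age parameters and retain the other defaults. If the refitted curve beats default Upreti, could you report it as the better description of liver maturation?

Intestinal activity is your counterpart to the sliding and the colour shares, and the liver parameters take up its error. The gut removes about four fifths of absorbed tacrolimus, so understating its activity pushes fitted liver activity upward. It can also handicap the unfitted rival.

We would not support that claim yet. Version 20 couples Salem to a maturing gut and Upreti to no gut ontogeny. Default Upreti can predict about twice the observed AUC, yet may outperform refitted Salem once applied to the intestine too. This rests on little evidence and results elsewhere are mixed, so check your own data.

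Unlike the colour counts, oral curves may not let you estimate both unknowns together. Instead, run each liver profile with maturing, flat and Upreti gut curves entered explicitly, keeping CYP3A5 ontogeny fixed. Compare fold errors and their slopes against age. If the winner depends on the gut curve, report that these data cannot identify hepatic maturation.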